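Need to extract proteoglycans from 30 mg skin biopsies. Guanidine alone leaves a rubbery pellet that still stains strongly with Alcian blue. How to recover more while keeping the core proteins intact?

Your best bet is finer disruption followed by two long extractions, because intact dermal collagen swells in guanidine and traps proteoglycans. Trim off the fat, then cut 10 to 20 µm cryosections or pulverize the biopsy in liquid nitrogen. Sectioning usually loses less at this scale.

Add 0.5 mL of cold 4 M guanidine hydrochloride in 50 mM sodium acetate, pH 5.8, containing 0.5% CHAPS, 10 mM EDTA, 5 mM N-ethylmaleimide and fresh 1 mM PMSF. Rotate for 24 hours at 4 °C, spin at 16,000 g for 30 minutes, and repeat with fresh buffer. Avoid heating and prolonged sonication, which can fragment large cores such as versican.

If recovery remains poor, disulfide-linked aggregates may be holding some back. Extract overnight in guanidine buffered at pH 8 with 10 mM DTT and no N-ethylmaleimide, then alkylate with 25 mM iodoacetamide. This preserves core length, although some antibodies will no longer bind.

The staining may also overstate your losses, since Alcian blue at pH 2.5 detects hyaluronan too. The quickest check is to stain washed residue at pH 1, which favors sulfated material. For a number, digest a spare washed pellet with papain and compare it with the desalted extracts by dimethylmethylene blue assay. If only 10 to 20% remains, I would stop there.

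For a substantial resistant fraction, wash out the guanidine and EDTA, then digest with highly purified bacterial collagenase in 50 mM Tris, pH 7.5, with 5 mM calcium chloride and EDTA-free inhibitors. Allow 4 to 6 hours at 37 °C, keep the supernatant and re-extract the residue. Test the enzyme on purified decorin first, as contaminating proteases can clip cores.

Exchange the extracts into 7 M urea before DEAE cleanup, because guanidine prevents binding. Keep them separate until a decorin blot after chondroitinase ABC confirms intact core at about 45 kDa, so that a damaged fraction cannot spoil the pool.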